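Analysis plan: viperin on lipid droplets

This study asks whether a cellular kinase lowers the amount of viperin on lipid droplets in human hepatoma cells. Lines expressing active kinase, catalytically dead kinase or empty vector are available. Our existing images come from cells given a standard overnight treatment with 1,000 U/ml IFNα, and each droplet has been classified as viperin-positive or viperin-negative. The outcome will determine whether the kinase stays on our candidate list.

The primary endpoint will be viperin intensity per droplet under near-threshold induction. Existing classifications will be secondary, because abundant viperin could overwhelm the kinase and because dimmed droplets would still be classified as positive.

Dose selection will precede any comparison. Support for this approach comes from limited work in another system, so we will establish our own range by diluting IFNα in threefold steps on vector cells until the signal disappears. We will retain the lowest reliably measurable dose, two more on the ascending curve, and 1,000 U/ml.

Droplets will be selected using a neutral lipid dye, initially 20–40 per condition in each independent experiment. Rim intensity will be measured at constant, unsaturated settings, with local background subtracted. Immunoblots will check that total viperin is comparable between lines.

For every dose and experiment, we will compute 1 − (active mean / vector mean), and likewise for the dead kinase. We will report distributions and confidence intervals across experiments. The candidate will be dropped only if intensity is essentially unchanged throughout the ascending range.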